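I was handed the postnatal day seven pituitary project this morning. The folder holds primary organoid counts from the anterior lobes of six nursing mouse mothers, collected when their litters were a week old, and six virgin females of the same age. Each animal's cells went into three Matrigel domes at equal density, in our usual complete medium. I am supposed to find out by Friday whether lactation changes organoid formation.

My first thought is whose cells were plated. If I were comparing pups with adults, our rich adult medium would suppress the pups' organoids and shrink the difference. I would then also grow both with only RSPO1, EGF, p38 inhibitor and cholera toxin in the base.

These glands came from the mothers and their age-matched controls, though. Every donor is an adult, so the usual medium is appropriate. I will average each mouse's three domes, compare the six values per group, and report the difference with a confidence interval.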